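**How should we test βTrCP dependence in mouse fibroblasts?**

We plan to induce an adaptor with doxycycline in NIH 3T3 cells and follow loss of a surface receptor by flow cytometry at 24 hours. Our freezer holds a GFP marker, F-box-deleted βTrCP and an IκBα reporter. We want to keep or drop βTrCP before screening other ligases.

**Best answer:** Dropping a candidate means trusting a negative. An interfering protein that blocks one of an enzyme's jobs may spare another, so a control on a different substrate can mislead.

Your deletion construct might protect IκBα, leave the receptor downregulated, and launch a needless screen. In human 293-derived cells it can miss a βTrCP-dependent target at every dose tested, for unknown reasons. In mouse cells that is only a suspicion, which genetics can settle.

Knock out βTrCP1 and βTrCP2 together, sequence every allele, and restore each separately. They needn't be interchangeable: HIV-1 Vpu relies mainly on βTrCP2. If the ligase is required, receptor loss should fade in the knockout and return with the relevant paralog. Run a ligase-binding mutant beside your wild-type adaptor in every line, remembering that a gap surviving the knockout could reflect lost binding to another partner.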